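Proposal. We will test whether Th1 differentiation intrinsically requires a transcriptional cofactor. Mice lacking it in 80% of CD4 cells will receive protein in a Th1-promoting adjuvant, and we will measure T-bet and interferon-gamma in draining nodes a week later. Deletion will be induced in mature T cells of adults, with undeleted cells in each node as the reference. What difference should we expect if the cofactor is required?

Review. Disturbed thymic development would be the customary objection, but deleting in mature cells avoids it.

More troubling is that one of the measured products also promotes the differentiation being measured. Removing most of its sources may weaken the stimulus for every nearby cell, including the reference population. Escapers in Th2 responses can fail in this way, probably for want of IL-4. Interferon-gamma similarly reinforces T-bet, so you might see little or no difference even if the cofactor is required, and wrongly reject your hypothesis. This is only a suspicion, since IL-12 and interferon-gamma from other cells could sustain the response.

Please add identically immunized control animals. If your undeleted cells fall short of theirs, similarity to deleted cells cannot exclude an intrinsic role. Budget for mixed chimeras to settle that outcome, using irradiated CD45.1 recipients and equal doses of CD45.1/CD45.2 control and CD45.2 mutant marrow. Allow at least eight weeks, induce deletion, and immunize. Verify that control donor cells respond robustly, then compare donors within each recipient. That is where a required cofactor should show itself as a deficit in mutant cells.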